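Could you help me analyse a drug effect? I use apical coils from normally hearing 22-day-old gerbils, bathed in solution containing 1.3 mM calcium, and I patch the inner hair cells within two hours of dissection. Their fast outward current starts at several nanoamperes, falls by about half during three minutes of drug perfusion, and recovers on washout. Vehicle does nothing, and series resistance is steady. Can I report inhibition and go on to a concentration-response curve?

Yes, you can report reversible inhibition and build the curve. Millimolar calcium becomes a concern when these cells spend days in culture. It reduces resting transducer current, so fast BK current disappears by about day 5 and the immature inward rectifier returns. Your cells are recorded within two hours of dissection, far too soon for that process, so keep your present solution.

1. Step from −84 mV to about −25 mV and measure the current at 0.7–1 ms, before the slow delayed rectifier contributes much.
2. Apply concentrations spanning little effect to maximal inhibition, waiting for a steady response each time.
3. Calculate fractional inhibition as 1 − I_drug/I_control, using the mean of baseline and washout as the control.
4. Fit a Hill equation and report the half-maximal concentration with its uncertainty and the numbers of cells and animals.

Keep compensating and monitoring series resistance, because nanoampere currents can cause substantial voltage errors. Continue interleaving vehicle applications to detect rundown. The recovery you see on washout already supports a real drug effect.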